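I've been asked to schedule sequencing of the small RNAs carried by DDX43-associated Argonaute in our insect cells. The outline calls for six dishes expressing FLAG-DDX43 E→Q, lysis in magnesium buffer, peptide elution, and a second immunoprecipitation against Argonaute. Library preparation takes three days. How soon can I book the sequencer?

Every date hangs on an inactive enzyme carrying a passenger through a purification. Loss of activity doesn't guarantee that, since the change that stops turnover may also loosen protein contacts.

My passenger is Argonaute, and this motif II mutant recovers less of it than wild-type DDX43 does, unlike the trap in Vasa. Its ability to clamp RNA with ATP is no comfort, because the RNAs I want are inside the partner. I could reach the booking with too little material for a library.

I'll put a pilot first. I'll use wild type, lysed and washed in 1 mM EDTA with no magnesium or ATP, to try to stall release. Beside it go 5 mM magnesium and magnesium plus AMP-PNP, as nucleotide helps some partners stay and dislodges others. I'll blot for Argonaute relative to bait and check it against untagged cells. Once the best condition yields enough RNA through both purification steps, I'll book.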